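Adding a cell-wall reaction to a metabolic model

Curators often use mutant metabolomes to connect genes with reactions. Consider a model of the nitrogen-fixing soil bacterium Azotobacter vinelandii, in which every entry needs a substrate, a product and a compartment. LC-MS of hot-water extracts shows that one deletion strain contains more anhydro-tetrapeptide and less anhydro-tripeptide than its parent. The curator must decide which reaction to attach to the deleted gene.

Treating the rising metabolite as substrate and the falling one as product suggests a cytoplasmic L,D-carboxypeptidase. That inference assumes an unchanged supply. Both compounds, however, are released from the wall, whose tripeptide stems are generated by periplasmic L,D-transpeptidases. Losing either enzyme can therefore favor tetrapeptide, and hot-water extraction pools the two compartments.

Three comparisons with the parent separate the possibilities. First, quantify UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. When cytoplasmic trimming fails, the ligase Mpl recycles untrimmed peptide, so the former accumulates while the latter declines. Transpeptidase loss should cause no such accumulation. Second, digest isolated sacculi with muramidase. Depletion of tripeptide stems and 3-3 cross-links implicates a transpeptidase. Third, remove the importer AmpG from both strains and analyze cells and medium. A cytoplasmic enzyme should then cease to affect anhydro-tetrapeptide, whereas a surviving difference suggests action before import.

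These expectations rest on limited work in another species, and redundant enzymes or a more selective Mpl could change them. Verify the reaction with purified protein. With only the original extracts, leave reaction and compartment unassigned.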